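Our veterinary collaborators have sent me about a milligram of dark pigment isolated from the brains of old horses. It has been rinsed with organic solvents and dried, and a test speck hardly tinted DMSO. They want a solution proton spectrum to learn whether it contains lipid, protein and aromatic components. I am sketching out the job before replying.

Poor solubility means that minor adhering compounds could masquerade as pigment, unseen by any blank. Human neuromelanin dissolves to roughly 5%, and its apparent aromatic signal at 7.2 ppm washes away. Horse pigment may differ, so I must check.

I'll skip sonication, stir very slowly in DMSO-d6 for 48 hours, centrifuge, and take a long, water-suppressed acquisition. Crucially, I'll repeat this on the same solid two or three times with fresh solvent, then measure diffusion. Signals that disappear, or diffuse faster than the persistent lipid signals, won't be reported as pigment.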